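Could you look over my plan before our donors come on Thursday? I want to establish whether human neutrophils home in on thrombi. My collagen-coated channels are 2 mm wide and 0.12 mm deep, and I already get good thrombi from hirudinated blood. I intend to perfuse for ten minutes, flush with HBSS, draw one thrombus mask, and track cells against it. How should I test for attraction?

Your HBSS flush would suppress the homing you hope to see. Healthy neutrophils work their way upstream while blood keeps feeding the thrombi, and after a flush they become sluggish and lose that heading. The likely cause is loss of an attractant plume, though the attractant is unidentified.

On Thursday, keep whole blood running for all thirty minutes at γ = 100 s⁻¹. With your width w and depth h, Q = γwh²/6 comes to 28.8 µL/min, so allow 864 µL per channel plus tubing volume. Use blood under three hours old, containing 1 µM DiOC6 and 2 µg/mL Hoechst, and start acquiring at minute ten.

You will need a series of masks because the thrombi will keep expanding. Set rolling cells aside, then calculate each step's angle to flow and each cell center's distance to the nearest thrombus edge. For every donor, generate equally many randomly positioned tracks of matching length and speed. Attraction should appear as upstream bias with shorter distances than random, although not in every donor.

Flush one spare channel as a negative control, since that effect rests on few donors.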